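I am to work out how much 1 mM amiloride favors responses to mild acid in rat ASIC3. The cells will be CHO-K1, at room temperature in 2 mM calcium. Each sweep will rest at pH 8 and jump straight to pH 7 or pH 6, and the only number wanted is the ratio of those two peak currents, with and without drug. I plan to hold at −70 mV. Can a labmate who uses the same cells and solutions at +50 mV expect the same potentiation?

Every jump starts from pH 8, so the channels never sit in mild acid before I test them. My ratio therefore reports activation at pH 7 relative to pH 6, with no measurement of steady-state desensitization in it.

Voltage would worry me if I were conditioning near pH 6.9 and asking how much current amiloride preserves. That protection comes from an acidic shift in the desensitization curve, which almost disappears at +50 mV with sodium inside the cell. A value from −70 mV would then mislead my labmate. Relative potentiation at pH 7, though, does not change with voltage in this preparation.

So the ordinary design will do. I'll collect both peaks without drug, collect both with amiloride, and allow full recovery at pH 8 between jumps. For each cell, I'll divide the pH 7 to pH 6 ratio in amiloride by the control ratio. Raw amplitudes won't transfer, since driving force and block depend on voltage, but nobody needs those.

I'll record at −70 mV as planned and pass the fold change along.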